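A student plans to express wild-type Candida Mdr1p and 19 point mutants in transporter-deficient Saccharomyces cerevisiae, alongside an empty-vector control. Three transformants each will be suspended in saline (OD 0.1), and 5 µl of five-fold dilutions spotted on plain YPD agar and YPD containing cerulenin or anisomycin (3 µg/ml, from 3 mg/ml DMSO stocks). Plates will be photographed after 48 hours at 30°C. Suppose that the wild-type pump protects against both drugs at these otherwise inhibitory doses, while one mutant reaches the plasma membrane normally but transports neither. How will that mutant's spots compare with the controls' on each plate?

Growth on the drug plates depends on keeping the intracellular drug concentration low. The host lacks its own major pumps, so protection must come from Mdr1p. A mutant that reaches the plasma membrane but transports neither drug leaves the cell as exposed as one with no Mdr1p at all.

Two side effects deserve a check. The solvent could inhibit growth, but a thousandfold dilution of the stocks gives only 0.1% DMSO, well below the levels that trouble yeast. Expressing a membrane protein could also slow growth, but the wild type carries a similar burden, normal localization argues against serious misfolding, and any sizeable cost would show on plain YPD.

On plain YPD, the mutant should therefore grow about as well as both controls, with spots thinning similarly along the dilution series. On both cerulenin and anisomycin, it should resemble the empty vector, showing little or no growth, with perhaps a faint film at the densest spot, while the wild-type strain grows well into the higher dilutions.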